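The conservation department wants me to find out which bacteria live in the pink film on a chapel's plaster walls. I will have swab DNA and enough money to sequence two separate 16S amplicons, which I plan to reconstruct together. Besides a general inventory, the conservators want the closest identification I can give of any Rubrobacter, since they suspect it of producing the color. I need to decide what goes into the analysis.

The key step is to reconstruct each amplicon by itself in addition to the joint run. In a two-region mock community, combining improves average resolution, but a substantial minority of species come out more ambiguous than with their better region. That is untested in natural communities like this film, so I will expect an overall benefit without counting on one for Rubrobacter. Looking costs me two computer runs and no more swabs.

Reads, reference collection and filtering must stay fixed. For each output, I will combine groups belonging to the same species, cut species below 0.1% and rescale the remainder. For each Rubrobacter species, I will take all its candidates, convert their weights to fractions p, and compute exp(−Σ p ln p). That gives the effective number of candidates, which is separate from whether they are right.

Where the joint value ties or beats the better region, I keep its list. Where it loses, I hold both lists until Sanger sequencing decides. The conservators will get the joint inventory and three ambiguity values for each Rubrobacter species.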